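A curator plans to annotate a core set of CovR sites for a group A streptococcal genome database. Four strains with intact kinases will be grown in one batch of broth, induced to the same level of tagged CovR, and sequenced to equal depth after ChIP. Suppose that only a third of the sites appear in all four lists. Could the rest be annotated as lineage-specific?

An intersection is trustworthy only if every sample has a fair chance of revealing each item. That condition can fail when samples are standardised on a protein's total, but detection depends on the portion in a particular form. One unusual sample can then strike items off the common list.

In this case, the phosphorylated portion of CovR may vary by about fivefold. A weakly phosphorylated strain could remove promoters from the core, while a strongly phosphorylated one could remove sites favoured by low phosphorylation. The database would understate conservation. Experience differs between laboratories, so the curator should treat this as a possibility to verify.

Matched protein levels alone do not justify the annotation. All four strains need replicated ChIP-seq at a low dose giving clean peaks and at about four times that dose, with phosphorylation measured at both on Phos-tag gels of cold, unboiled extracts. A site joins the core if it passes the same thresholds in every strain at either dose, and each dose is also reported separately. Enrichment should be compared locus by locus, with promoters in their own group, since list length does not measure activity. Extra induction may not close the gap, and whether it recovers sites favoured by low phosphorylation is untested. Where an absence tracks phosphorylation, and no missing gene or promoter change explains it, mark the site as unresolved.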